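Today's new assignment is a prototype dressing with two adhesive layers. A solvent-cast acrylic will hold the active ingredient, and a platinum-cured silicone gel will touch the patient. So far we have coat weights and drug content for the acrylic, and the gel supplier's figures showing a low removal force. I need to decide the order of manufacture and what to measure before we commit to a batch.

A low removal force tells me that cured gel lets go easily, and it may let go of acrylic too. If I laminate two finished films, lifting the dressing could strand the silicone on the patient. The gel should therefore meet the matrix while still liquid and crosslink there.

Drying comes first, because leftover solvent can hinder curing. I'll try an hour at 80 °C and confirm a uniform matrix below 1% solvent. Once it cools, I'll spread freshly mixed, bubble-free 1:1 silicone over it, bake for 20 minutes at 80 °C, and then apply a polyethylene liner.

Thickness is my other safeguard. I'll aim for 15–20 mg/cm², checked by weighing punches with and without gel, since 10 mg/cm² is unreliable. Poor drug solubility in silicone would not by itself justify going thinner, so I'll measure release before deciding, and check that drug content survives the oven.

Support for avoiding lamination is only qualitative and may not cover our materials. Pressing on and peeling off both constructions will let me check. Any smearing sends me back to drying, thickness and cure.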